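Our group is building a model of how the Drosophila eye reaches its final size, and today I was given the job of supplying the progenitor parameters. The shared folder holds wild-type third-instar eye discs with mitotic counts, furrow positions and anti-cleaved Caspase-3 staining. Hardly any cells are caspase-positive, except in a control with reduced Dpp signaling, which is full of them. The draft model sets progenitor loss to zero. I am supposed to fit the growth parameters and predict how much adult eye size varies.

Everything I fit will depend on that zero. If progenitors are dying, the model will absorb their loss into its other parameters and may miss a process that limits variation in eye size.

The images cannot justify it yet. Anti-cleaved Caspase-3 can detect induced death well and still leave normal discs nearly blank. The Dpp control tells me that staining worked, but leaves baseline sensitivity unknown. More discs would carry the same bias.

Anti-cleaved Dcp-1 may reveal a band of dying progenitors just ahead of the furrow. Support for this is thin, and some labs see almost nothing with it, for unknown reasons. I need to look in our own stock.

1. I will stain sibling discs in parallel for Caspase-3 and cleaved Dcp-1 (Cell Signaling, Asp216, starting at 1:200). Both antibodies are from rabbit, so they need separate tubes. Each gets a Dpp control.
2. I will locate the furrow with phalloidin, collect confocal stacks and inspect the strip immediately anterior to it.
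3. On maximum projections, I will outline only the anterior eye field, since using the whole disc would dilute a narrow band.
4. With microscope settings and threshold held constant, I will divide Dcp-1-positive pixels by total pixels within each outline.
5. If there is signal, I will knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. An index that falls almost to zero would support its specificity.

Specific signal would mean that the model needs a loss term. The index measures labeled area, so I cannot enter it as deaths per hour and will have to explore a range of rates.

If both stains are nearly blank and the positive controls work, I will report little detectable apoptosis with either marker under our conditions. Zero loss would remain an assumption, and I would test how much the predictions change when I relax it.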